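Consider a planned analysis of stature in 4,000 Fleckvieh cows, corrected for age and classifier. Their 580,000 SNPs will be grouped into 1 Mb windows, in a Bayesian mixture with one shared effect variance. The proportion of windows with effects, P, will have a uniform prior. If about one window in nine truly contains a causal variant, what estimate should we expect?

Begin by comparing the number of adjustable terms with the number of measurements. Where terms are in huge surplus, even an irrelevant bundle of them may imitate the leftover scatter well enough to be kept. Each window here supplies over 200, so expect an estimate that may far exceed one in nine, falsely suggesting that nearly every region influences stature.

With a shared variance, P can approach one at this density. Fitting scatter is the probable explanation, though the evidence comes only from simulated traits. Window-specific variances would just return roughly the starting value.

To get a usable figure, keep the shared variance and select about 50,000 evenly spaced SNPs, with ten expected per included window. Check that chains from 0.04 and 0.4 meet well below one. Then restore all the SNPs, recalculate the variance prior, and fix P at that pilot's posterior mean.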